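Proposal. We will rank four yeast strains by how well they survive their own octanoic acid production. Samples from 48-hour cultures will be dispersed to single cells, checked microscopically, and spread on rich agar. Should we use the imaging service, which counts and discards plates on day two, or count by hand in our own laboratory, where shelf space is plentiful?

Review. Clumping is the usual objection to yeast plate counts, but your microscopic check covers it. My concern is that possibly injured cells would get one chance to register, on a timetable suited to healthy ones. Anything merely running late is then recorded as incapable. Certain mutant mice, for instance, seem beyond rescue when given an implantation signal on the normal day, yet respond a day later, once the uterus is ready.

Here, a strain whose survivors restart slowly would look less viable, and you might discard your hardiest candidate. Fatty-acid-producing E. coli can go on forming colonies for about five days, and a slower strain is sometimes much the more viable. For your yeast this is only a suspicion, which repeated counts would settle.

Please keep the plates yourselves. Retain several dilutions, prevent drying, and mark new colonies daily, allowing at least a week at first. Finish when every strain has gone two consecutive days without additions. Rank on final colonies per cell plated, and report time to plateau separately.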